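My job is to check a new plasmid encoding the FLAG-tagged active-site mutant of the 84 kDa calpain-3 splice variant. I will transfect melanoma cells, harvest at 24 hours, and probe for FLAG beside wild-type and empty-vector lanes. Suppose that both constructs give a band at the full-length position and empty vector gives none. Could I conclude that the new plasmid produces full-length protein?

A cross-reacting antibody is the usual worry, but it would also show in the empty-vector lane.

I am reading a blot of a disabled enzyme that its surroundings can still cut. That misleads whenever the argument credits all the cutting to the enzyme itself. An active-site mutation stops only self-cleavage, and in melanoma cells this variant and its mutant give comparable full-length bands and similar fragments, probably through other proteases, although essentially only the wild type is harmful.

My question, though, does not depend on who cuts what. Cleavage may well use up some of the mutant, but it cannot create a full-length band from a shorter product. So the answer would be yes. I will run the three lanes as planned and record the plasmid as producing full-length protein if that band appears, whatever lies beneath it.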